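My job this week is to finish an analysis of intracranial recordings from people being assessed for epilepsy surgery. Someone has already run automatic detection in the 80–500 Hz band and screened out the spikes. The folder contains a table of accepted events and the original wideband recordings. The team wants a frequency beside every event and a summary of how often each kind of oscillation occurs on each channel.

My first thought was to pick the strongest frequency between 80 and 500 Hz. But that guarantees an answer in the band, even for a slower burst whose spectral tail tripped the detector. Normalizing to background would not rescue a peak I had excluded from the search.

I will therefore work from one-second pieces of the original recordings. For each, I will read the Stockwell spectrum, a Fourier analysis whose window narrows with frequency, where the filtered envelope is highest. My search will run from 60 to 500 Hz, after dealing with line noise if the mains is 60 Hz. I want a clear trough separating each peak from slower activity.

The summary needs three columns: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples from 250 to 500 Hz. Roughly a fifth could land in the first, but that varies with patients and detectors, so I will count. If a histogram shows peaks stacked against my lower limit, I will extend it as far as line noise permits.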